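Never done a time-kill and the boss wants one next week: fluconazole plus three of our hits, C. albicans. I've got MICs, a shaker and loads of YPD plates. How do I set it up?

I'd run eight cultures: vehicle, fluconazole alone, each hit alone, and each hit with fluconazole. Add an uninoculated blank and, if available, amphotericin B at 4 times MIC as a killing control. Start with each drug at its MIC, or at the synergistic concentrations if you have checkerboards, and match DMSO throughout at 1% or less. If you want to know whether the hits kill alone, add 4 times MIC.

Use the same medium as your MICs, usually MOPS-buffered RPMI. Suspend fresh colonies in saline to 0.5 McFarland, roughly 1 to 5 million cells per ml, and dilute to about 100,000 per ml. Grow 10 ml cultures in 50 ml flasks at 35 °C and 200 rpm. If compound is scarce, 2 ml in culture tubes works.

Sample at 0, 2, 4, 8, 24, 48 and 72 hours, mixing well because C. albicans clumps and sticks to walls in RPMI. Make tenfold dilutions in saline and spread 100 µl from three neighbouring dilutions. The 1:100 should give about 100 colonies at time zero, while grown controls may need 1:10,000 or 1:100,000. Where you expect killing, include undiluted sample, pelleted and resuspended in the same volume of saline to remove drug. Incubate for 48 hours at 35 °C and count plates with 30 to 300 colonies, recording lower counts from undiluted samples too.

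Keep sampling cultures that seem cleared, and plate a wider range of dilutions on the last two days. Some fluconazole combinations can kill well at 24 hours yet regrow by 72, and early counts won't tell you whether yours will.

That takes about 200 plates before duplicates, so dry and label them beforehand. Spotting 10 µl of each dilution saves plates, but raises the detection limit from 10 to 100 CFU per ml.

Plot log CFU per ml against time. Synergy is conventionally at least 2 logs below the better single agent at 24 hours, and fungicidal means at least 3 logs below the starting count. Report the 24 hour results, but rank the combinations by their log drop from 0 to 72 hours, treating any below detection as tied. Expect some growth with fluconazole alone, as it is fungistatic. Use next week's run to settle the dilutions, then aim for three independent runs.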